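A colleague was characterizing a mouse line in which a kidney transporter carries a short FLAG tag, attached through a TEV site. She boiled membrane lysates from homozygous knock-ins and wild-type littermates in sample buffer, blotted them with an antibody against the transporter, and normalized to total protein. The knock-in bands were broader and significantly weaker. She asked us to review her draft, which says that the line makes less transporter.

So far, she has shown only reduced blot signal. Even a small tag can smear a band and weaken detection, making normal abundance look significantly low. She should prepare fresh lysates without SDS, heating or cysteine-alkylating inhibitors, then incubate aliquots of both genotypes with and without TEV protease. Once cleavage is complete, she should blot all four conditions together, probing the retained portion. Mean knock-in signal divided by mean wild-type signal in the cleaved samples estimates relative abundance. Recovery to about one indicates an artifact, while a persistent deficit is probably real.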